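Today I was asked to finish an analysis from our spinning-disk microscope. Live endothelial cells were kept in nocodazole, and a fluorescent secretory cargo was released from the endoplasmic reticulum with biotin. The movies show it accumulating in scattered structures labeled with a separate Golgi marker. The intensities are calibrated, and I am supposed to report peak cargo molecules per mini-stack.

I need to know how many stacks share that cargo. Perhaps half these structures are stable pairs, so averaging by structure could exaggerate the load about 1.5-fold.

At the peak frame, I'll measure each structure's deconvolved length L in the marker channel and set n = max(1, round(L/0.6 μm)). Then I'll divide each cell's summed cargo by its summed n.

Since other groups' results vary, I'll record our paired fraction, look for doubled signal in long structures, and verify the pairing and unit length by electron microscopy.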